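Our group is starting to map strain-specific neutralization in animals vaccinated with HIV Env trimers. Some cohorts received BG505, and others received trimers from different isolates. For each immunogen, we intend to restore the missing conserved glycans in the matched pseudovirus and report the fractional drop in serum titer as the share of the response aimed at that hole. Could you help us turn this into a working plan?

Build the panel around each hole's neighbors as well. A knock-in can block antibodies outside the hole, as BG505 P291S does for C3/V4, which would inflate your fraction.

Start with BG505. Compare the parent with individual 241, 289 and 465 knock-ins and mutants at 339, 363, 392, 357–360 and 396, using hole-specific and broadly neutralizing controls. Retained activity is 100 × mutant ID50 / parent ID50, and less than 50% indicates sensitivity.

Judge each serum's full profile. Sensitivity to 241 without C3/V4 effects supports the hole, subject to footprinting for fusion-peptide antibodies. Sensitivity at 357–360 or 396 fits either C3 epitope. It favors C3/V4 when glycans 339/392 are needed and 241 is tolerated, and C3/465 when 465 is the only knock-in that escapes. Keep that last call tentative, since T465N's discriminating power is unknown. Sensitivity to 289 by itself identifies no epitope.

For other isolates, choose fresh mutations on surfaces bordering each added glycan, because these positions are specific to BG505. The warning rests on limited evidence, so check representative monoclonals by negative-stain microscopy.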